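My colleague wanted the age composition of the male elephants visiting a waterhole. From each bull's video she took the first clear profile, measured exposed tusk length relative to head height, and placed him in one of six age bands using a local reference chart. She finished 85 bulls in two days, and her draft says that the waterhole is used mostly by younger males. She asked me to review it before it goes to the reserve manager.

I would hold that conclusion until she has reopened the videos. A convincing profile can hide a tusk angled toward or away from the lens, and the angle usually becomes evident only as the head swings. Projected length is actual length multiplied by the cosine of that angle. A 25-degree turn removes nearly a tenth of the tusk while leaving head height about the same, so bulls just above a cutoff drop into a younger band.

The main revision is to step through each clip, however good the original picture seems, and recalculate the ratio where the tusk lies squarest to the camera. For a random subset, she should keep both scores and report, by original band, the fraction reassigned and the average signed shift with a bootstrap interval. I cannot say how large the effect is in elephants, and this will tell her.

Unstable bands should be merged. Bulls with only one usable picture belong in broad groups, flagged as probably scored too young. Even ideal views will leave natural overlap between ages.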